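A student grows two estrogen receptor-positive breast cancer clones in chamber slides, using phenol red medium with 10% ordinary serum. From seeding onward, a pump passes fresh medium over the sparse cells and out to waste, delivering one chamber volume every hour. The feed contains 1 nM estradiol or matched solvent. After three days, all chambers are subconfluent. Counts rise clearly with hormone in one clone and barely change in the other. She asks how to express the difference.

A final cell count reflects both the added hormone and whatever the cells have released into their surroundings. In a standing well, secreted material builds up roughly in proportion to cell number multiplied by time, divided by volume. For breast cancer cells, this material can drive growth and mask the effect of estradiol. That is why static cultures call for sparse seeding and complete daily medium replacement, and why extra hormone is no substitute.

Here, however, the medium passes over the cells once and goes to waste. Secreted material therefore stays for about an hour on average, and it cannot build up over days. The flow already removes it far more often than daily changes would, so the usual analysis applies.

For each clone, divide the mean estradiol count by its own mean vehicle count. Calculate that ratio in each independent run, then compare the clones' log ratios and give a confidence interval. If the difference holds across runs, she can report that the second clone responds less under these conditions. Her protocol needs no change.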